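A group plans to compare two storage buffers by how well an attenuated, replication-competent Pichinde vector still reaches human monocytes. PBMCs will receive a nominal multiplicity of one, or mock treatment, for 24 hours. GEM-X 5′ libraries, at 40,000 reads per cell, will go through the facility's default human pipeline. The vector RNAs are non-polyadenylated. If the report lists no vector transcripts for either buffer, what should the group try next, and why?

The target lacks the feature by which molecules are supposedly collected, so an empty report invites a chemical explanation. However, detection requires both collection and recognition. Collection can be less selective than advertised, whereas recognition against a fixed catalog excludes every unlisted item. The catalog should be examined first.

In this case, oligo-dT does the collecting and the human reference is the catalog. Vector reads would be left unassigned for both buffers. The group might wrongly decide that both had ruined the vector, or that the libraries were useless, and discard a completed comparison.

In fact, the ordinary 5′ primer captures Pichinde RNA well enough to mark roughly a third of monocytes at this dose and time when the vector is active. The mechanism is unknown, with internal priming one possibility.

The next step is to realign the existing reads. The group should add the coding sequences of NP, GP, L, Z and the transgene to the reference as annotated genes, and process all samples, mocks included. After checking mocks and empty droplets for background, it should compare the fraction of monocytes with any vector gene between buffers, within each donor. Depth-normalized NP expression among positives should be reported separately, because a buffer could affect frequency and load differently.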